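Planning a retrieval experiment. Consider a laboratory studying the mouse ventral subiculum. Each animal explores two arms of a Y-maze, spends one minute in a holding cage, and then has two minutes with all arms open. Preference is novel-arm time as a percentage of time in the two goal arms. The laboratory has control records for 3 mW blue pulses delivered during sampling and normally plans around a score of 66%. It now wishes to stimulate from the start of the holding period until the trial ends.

The most important quantity is how well controls will perform under the new schedule. Lacking an opsin does not make a mouse indifferent to light. Pulses that spare preference when given during sampling can reduce it to chance, 50%, when given through the delay and test. Visual distraction is suspected. The evidence is narrow and does not separate delay light from test light, so the risk must be checked locally.

1. Set the old mean aside. Until matching data exist, adopt 50–55% as a cautious planning judgment.

2. Shield the connector and implant, and habituate the animals to flashes away from the maze. These steps are reasonable, but their benefit is unconfirmed.

3. Pilot tethered mice lacking opsin under three conditions: laser off, laser on during sampling, and laser on during delay and test. Use independent groups, or counterbalance sessions several weeks apart. Commit to the main experiment only if the intended condition is clearly above chance.

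4. Size the experiment from that condition. The expected difference is D = f × (control mean − 50), where f is the fraction of preference that stimulation should remove. Each group needs about 16 × SD²/D² mice for 80% power at a two-sided 5% level. Suppose f is 0.75 and the standard deviation is 12. A baseline of 66% calls for 16 mice per group, whereas 54% calls for 256.

5. Redesign if controls hover near 50%. Stimulation during sampling can still address encoding. Novel-object recognition or rewarded T-maze alternation may serve for retrieval, although neither measures quite the same process.

6. Analyse the final controls against chance, one schedule at a time, before comparing them with opsin mice. If every group is at chance, report that the assay failed. Such an outcome cannot show whether retrieval was impaired or spared.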